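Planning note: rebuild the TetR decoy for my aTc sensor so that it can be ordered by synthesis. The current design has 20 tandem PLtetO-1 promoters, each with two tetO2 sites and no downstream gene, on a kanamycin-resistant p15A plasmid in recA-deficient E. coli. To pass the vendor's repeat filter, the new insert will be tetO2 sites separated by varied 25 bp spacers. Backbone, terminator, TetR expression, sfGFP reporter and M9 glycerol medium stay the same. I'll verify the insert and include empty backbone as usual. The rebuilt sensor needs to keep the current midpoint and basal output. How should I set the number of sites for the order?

Twenty promoters with two operators each gives forty sites, which is the right order only if a bare operator takes up as much TetR as one inside PLtetO-1. The backbone, host and medium are unchanged, so plasmid dosage should be similar, and the retained terminator should already be limiting readthrough into the origin. The operators will sit farther apart, but TetR dimers bind largely independently, so I am not losing much cooperativity. Varied flanks could nudge individual affinities, though with the full operator preserved those effects should mostly average out.

What I am also removing is twenty strong promoters. Having no downstream gene does not stop them from recruiting RNA polymerase and firing. Their operators overlap the polymerase footprint, so TetR has to compete for them, and transcription from upstream units may dislodge it from those downstream. The new sites face neither effect. Forty bare operators could therefore be a stronger sink than my present array, leaving less free TetR, raising basal sfGFP and moving the midpoint to lower aTc.

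Would that be large enough to notice? Without aTc, if TetR is in comfortable excess, tight binding should fill either array, and basal output may barely move. Near the midpoint, however, active TetR is scarce enough for the reporter to fire, so the old decoy promoters should be firing too. The competition operates in precisely the range I have to preserve. I cannot calculate a conversion without knowing the occupancies, and neither sequencing nor the empty backbone will tell me whether I have matched the old sensor.

I will order arrays of 24, 32 and 40 sites and choose among them with one aTc titration, including zero, run beside the existing twenty-promoter sensor. The version that reproduces both its midpoint and its basal output becomes the replacement. I am fairly sure the match lies at or below forty, but overshooting is only a risk, and the full count may yet prove close enough.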